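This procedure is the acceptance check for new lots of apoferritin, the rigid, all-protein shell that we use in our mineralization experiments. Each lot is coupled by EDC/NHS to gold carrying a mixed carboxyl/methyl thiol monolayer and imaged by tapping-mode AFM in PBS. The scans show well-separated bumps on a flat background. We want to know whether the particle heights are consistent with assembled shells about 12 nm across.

Each bump arises when surface amines on a particle form amide bonds with the activated monolayer, holding it still while the tip passes over. This attachment can mislead when particles are bounded by a soft membrane. Vesicles may flatten, rupture or be captured selectively, and for them poly-L-lysine/glutaraldehyde on mica is the better starting point. Apoferritin is a rigid protein shell with no membrane to pull flat, so its height should depend little on that choice. Proceed with the gold.

1. Keep the chip under PBS and tap lightly, because drying or excessive force can lower even protein heights.
2. Level each image using the bare background, so that particles do not shift the baseline.
3. Measure the peak heights of about 100 isolated particles, which is enough to show the main population.
4. Use height as the size, because the tip greatly broadens objects this small.
5. Compare the distribution with 12 nm and with previous accepted lots, and pass the lot if they agree. No second surface or flattening correction is needed.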